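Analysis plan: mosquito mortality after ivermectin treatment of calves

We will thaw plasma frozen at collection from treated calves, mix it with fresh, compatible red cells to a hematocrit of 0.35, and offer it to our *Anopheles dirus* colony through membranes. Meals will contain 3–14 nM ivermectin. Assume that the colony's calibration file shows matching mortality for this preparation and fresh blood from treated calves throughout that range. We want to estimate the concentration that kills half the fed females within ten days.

Mortality will be analyzed without an adjustment for meal type.

An adjustment becomes an issue when an uncalibrated meal stands in for blood. Near the LC50, human plasma spiked with ivermectin kills fewer *An. dirus* and more *An. minimus* than equally spiked whole blood, although feeding and drug-free survival look alike. Restoring red cells is not proven to remove that bias in general, so fresh whole blood is the default. Here, however, the preparation is calibrated against fresh blood in the same colony, for the same host and over every concentration to be fed.

The analysis has three steps.

1. Calculate each meal's concentration as plasma concentration × (1 − 0.35). Plasma at 12 nM thus gives a meal at 7.8 nM.
2. Tabulate deaths by day ten among engorged females, including drug-free controls.
3. Fit mortality against log meal concentration, allowing for control mortality and variation between replicates.

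A second species would require its own calibration. For this colony, we will use the reconstituted meals and report the fitted LC50 with its confidence interval.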